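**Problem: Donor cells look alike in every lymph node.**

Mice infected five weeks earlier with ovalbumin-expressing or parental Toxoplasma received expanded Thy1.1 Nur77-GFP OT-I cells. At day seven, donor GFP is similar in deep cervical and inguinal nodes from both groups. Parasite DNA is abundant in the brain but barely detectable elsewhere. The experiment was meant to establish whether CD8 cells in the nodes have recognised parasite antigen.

**Likely explanation:** The reporter may be giving a false negative. Culture carryover, antigen-independent induction and signal decay are possible causes. Evidence is limited to this kind of setup, so test GFP against parental infection whenever conditions change.

**Remedy:** Repeat with proliferation as the deciding measurement.

1. Stain the expanded cells with CellTrace Violet immediately before intravenous injection.
2. Harvest cervical nodes, inguinal nodes and brain separately after seven days.
3. Identify donors by Thy1.1, and define complete dye loss using unlabelled host CD8 cells.
4. Calculate 100 × fully diluted donors / all donors for each sample.
5. Within each node type, subtract the parental mean from the ovalbumin mean. Analyse repeats with experiment as a block. A consistently positive difference indicates antigen-dependent stimulation.

**Checks:** Expect dye-negative donors to accumulate in the brain only with ovalbumin. Heavy dilution in parental mice suggests bystander or culture-driven division.

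**Caution:** Inguinal nodes are not a negative control. They can match cervical nodes despite a weak PCR signal, because antigen may persist and divided cells recirculate.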